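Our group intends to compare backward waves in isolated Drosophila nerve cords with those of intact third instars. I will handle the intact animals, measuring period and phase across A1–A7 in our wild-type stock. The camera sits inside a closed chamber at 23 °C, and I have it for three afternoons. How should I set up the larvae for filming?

Your half of the comparison needs a minority behaviour to recur, cycle after cycle, while the animal is out of reach. A stimulus given beforehand may have worn off by the time recording starts, and chance episodes are generally too brief to time. Here, a poke would end before you shut the chamber, and undisturbed larvae reverse under 1% of the time, rarely beyond two waves. You could finish with nothing to set beside the nerve cord data.

Send the stimulus in with the larva by tying a single dental floss filament around its thorax. Left on, it elicits bouts of 3–10 backward waves. How it does so is unknown, but the abdominal phase lags show no detectable departure from those of isolated nervous systems, on the small amount of evidence available.

Work out the tension before your first afternoon. The loop should lie ahead of the first abdominal denticle band and press in without cutting. Place each tied larva on thin 0.8% agarose, invert the dish, wait 30 seconds and film for 1–2 minutes at 30 frames per second. Analyse straight bouts of at least three waves, and report the period as that of constriction-induced crawling.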